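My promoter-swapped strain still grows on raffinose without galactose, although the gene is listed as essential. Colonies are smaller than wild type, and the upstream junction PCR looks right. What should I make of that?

Most likely the promoter leaks enough to keep the cells alive. Assuming it is a GAL promoter, raffinose leaves it uninduced but without glucose repression, and many essential proteins are needed at only a fraction of their normal level. Small colonies fit that well, especially if you used the truncated GALL, which is weaker than full-length GAL1 when induced but can leak more in raffinose.

The quickest test is to spot tenfold dilutions on galactose, raffinose and 2% glucose beside the parent, and read them after two to three days. If glucose stops growth, the strain is fine: maintain it on galactose and use glucose for shutoff. Restreak any weak growth on the same medium, because a stable protein can take many divisions to dilute out.

If it keeps growing on glucose, check for a surviving wild-type copy from a duplication, a diploid or a mixed colony, which your junction PCR cannot exclude. Use one primer in the native promoter and one in the ORF, with the parent as a control. If the wild-type product persists after streaking to singles, pick another transformant, or swap one allele in a diploid and dissect on galactose.

If there is no native copy, even repressed expression may be enough, so try the weaker GALS promoter with glucose shutoff or add an auxin-inducible degron. Check the gene's SGD entry too, since essentiality is usually scored on rich glucose medium in S288C and can differ in other backgrounds.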